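A materials scientist would naturally assume that a fully filled print is nearly as stiff as a casting of the same gel. Yet modified gelatin printed into a supporting bath of particles can be over ten times softer. Trapped particles probably melt out and leave pores, which estimates from castings barely allow for.

In general, a number measured in one format pulls predictions for another format toward itself. Apply this to the following problem.

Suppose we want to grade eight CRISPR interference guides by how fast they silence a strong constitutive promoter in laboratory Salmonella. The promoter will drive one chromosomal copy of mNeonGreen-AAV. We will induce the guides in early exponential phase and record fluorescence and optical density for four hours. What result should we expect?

The design relies on a component characterised in a different format, so its familiar performance may be too optimistic. The parts match as follows, although the mechanisms differ.

| Role | Gel | Reporter |
|---|---|---|
| Source of expectation | Casting | GFP on plasmids |
| Actual case | Bath print | Single-copy mNeonGreen |
| Quantity overestimated | Stiffness | Starting brightness |

Every culture may sit at background before induction, leaving good and poor guides indistinguishable. A soft print can still be measured directly, but nothing can be read from a signal that is absent.

The point to learn is that AAV, though workable on plasmids, can extinguish a strong single-copy reporter, probably through destruction of immature protein. Begin with the slower ASV tag. On mNeonGreen, which is especially tag-sensitive, expect about 60% of untagged brightness and a half-life of roughly an hour. Not every lab sees the same, so verify both against an untagged strain at that locus, using translation arrest to measure decay, before grading any guides.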